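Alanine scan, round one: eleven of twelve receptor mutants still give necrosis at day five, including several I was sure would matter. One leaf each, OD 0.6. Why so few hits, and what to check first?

Most likely your assay is saturated. At OD 0.6 and day five, a receptor with a fraction of normal activity can still kill the whole patch. One leaf each can't separate those mutants from wild type, so don't write any off yet.

I'd check these in order:

1. Rule out background necrosis. Empty vector, a known dead receptor and any effector alone should stay green. Your one negative mutant is reassuring, but if controls die, lower the total OD and use healthier plants.
2. Find a sensitive dose. Try wild type at OD 0.4, 0.2, 0.1, 0.05 and 0.02, keeping any effector constant and topping up with empty-vector bacteria. Retest the mutants at the lowest reliable dose on six leaves from different plants, with wild type on each. Score daily from day one, since a delay may be the only defect.
3. Confirm the constructs. If they aren't sequenced, send them now, because parental template can survive mutagenesis. Blot the inactive one before necrosis would begin, as it may just be unstable.
4. Consider real tolerance. Single alanines often leave an interface working, so try charge reversals or double mutants at your favourite sites.

If wild type kills at every dose, move to a weaker promoter. If your receptor needs an effector, also test the mutants without it, since autoactive ones look like wild type here. And if your sites lie in a TIR domain that kills on its own, try them in that fragment alone, with a blot, before calling them tolerated. The overexpressed full-length receptor can hide a TIR signaling defect.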